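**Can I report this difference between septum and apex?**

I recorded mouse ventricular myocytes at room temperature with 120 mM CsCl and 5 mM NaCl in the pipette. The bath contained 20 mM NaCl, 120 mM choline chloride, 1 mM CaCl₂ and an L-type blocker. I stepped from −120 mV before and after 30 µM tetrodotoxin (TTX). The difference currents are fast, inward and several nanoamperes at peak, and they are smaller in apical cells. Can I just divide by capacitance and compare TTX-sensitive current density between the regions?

A hasty verdict would blame your cesium for the smaller apical current and throw out usable data. That concern belongs to Na⁺-free baths, where the inward signal is a tiny Ca²⁺ current. There, Cs⁺ efflux through Na⁺ channels stays in the TTX difference and can conceal the influx, so the pipette needs impermeant N-methyl-D-glucamine.

Your bath has 20 mM Na⁺. You are measuring a large Na⁺ current, and Cs⁺ efflux is negligible beside its peak. Keep your pipette solution and do the ordinary analysis.

1. Check voltage control in each cell. Multiply peak current by the uncompensated series resistance, and accept only errors of a few millivolts. An abrupt jump to nearly maximal current suggests that the clamp escaped.
2. Confirm that leak and access resistance stayed steady between the control and TTX runs, since any change ends up in the difference.
3. Use records taken at similar times after break-in, because Na⁺ channel gating drifts during whole-cell recording. Solutions and temperature should also match between regions.
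4. Subtract the TTX sweep from the control sweep at each voltage and measure the peak.
5. Divide by that cell's capacitance to get pA/pF. This will tell you whether the apical currents are smaller merely because the cells are smaller.
6. Look through the individual current–voltage curves, then compare the complete curves between regions. Your statistics should allow for several cells coming from the same heart.

If the gap remains, report it as a lower TTX-sensitive Na⁺ current density in apical cells under your conditions. It would not by itself show that the regions express different channel types, but you have no reason to repeat the recordings with another internal cation.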